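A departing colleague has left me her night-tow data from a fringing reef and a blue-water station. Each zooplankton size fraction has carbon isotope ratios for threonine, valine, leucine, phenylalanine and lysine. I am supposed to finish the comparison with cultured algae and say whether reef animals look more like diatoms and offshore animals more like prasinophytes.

I notice isoleucine is absent, and that particular pair needs it. Lysine could have gone missing without merging any groups, but here I can't borrow the published separation.

One library is slim evidence, so I'll test it. I'll subtract each culture's panel mean, fit a discriminant classifier and inspect held-out confusion between the pair, once with isoleucine and once without. If they blur together, I need isoleucine measured. Should that prove impossible, I'll skip assignment and compare individual centred amino acids between the two stations.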